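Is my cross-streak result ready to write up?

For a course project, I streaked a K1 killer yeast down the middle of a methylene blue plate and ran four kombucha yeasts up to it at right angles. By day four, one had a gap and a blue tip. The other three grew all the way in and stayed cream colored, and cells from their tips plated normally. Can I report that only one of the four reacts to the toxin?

You can report that only one showed killing. Gaps, blue tips and plating all miss cells that stay alive but change shape. On lawns, that response can emerge late as a white, raised halo rich in elongated cells. On a streak, it might just look like a plump tip. It is documented in very few pairings, so test it directly.

Set up matching plates with a cured version of your killer. Grow it on rich medium with about 5 µM cycloheximide, then confirm that its satellite double-stranded RNA is gone and that it spares your sensitive isolate.

Keep both sets longer, ideally until a known halo-forming pair responds. Lacking one, check every two days for two weeks, though that timing is only a starting guess.

Suspend the near and far ends of each test streak separately in buffered saline. Count elongated and normal cells in a hemocytometer using a consistent rule, and compare their ratio over about ten independent plates. Nutrients and temperature affect shape too, so implicate the toxin only if the change disappears with the cured strain.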